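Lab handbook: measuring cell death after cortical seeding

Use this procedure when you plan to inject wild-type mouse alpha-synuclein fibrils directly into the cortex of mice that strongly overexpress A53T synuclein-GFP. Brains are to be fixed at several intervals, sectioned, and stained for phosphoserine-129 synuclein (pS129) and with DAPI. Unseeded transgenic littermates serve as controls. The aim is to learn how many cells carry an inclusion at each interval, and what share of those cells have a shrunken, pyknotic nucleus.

1. Set GFP intensity and compactness thresholds on the unseeded littermates. They show how bright the transgene looks without seeding.

2. Mark inclusions with the pS129 channel hidden. A small subset of GFP inclusions in this tissue can lack pS129, often in pyknotic cells, so demanding both signals may discard the very deaths you want to count.

3. Score pS129 and nuclear shape for every marked cell, then calculate each mouse's pyknotic fraction with and without the pS129 requirement. The requirement lowers it by q(a − b), where q is the share of cells lacking pS129, and a and b are the pyknosis rates in negatives and positives. Even a small q matters when pyknosis is otherwise rare.

4. Stain the negatives with an amyloid dye spectrally separate from DAPI and GFP, and see whether they lie inside microglia or other engulfing cells. They might be real aggregates without the phosphate, but they might also be swallowed debris or non-fibrillar GFP condensed in a shrinking cell, which would inflate a GFP-only estimate.

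5. Identify hosts with NeuN for neurons, GFAP for astrocytes and Iba1 for microglia. About half of inclusions are neuronal before 50 days, and about 90% are astrocytic afterwards. Median survival with an inclusion is about a week for neurons and over 80 days for non-neuronal cells. Sections miss cells already cleared, so a low pooled fraction can conceal heavy neuronal loss.

6. Report both estimates by cell type and time since injection, listing unconfirmed negatives separately.

7. Choose the working definition. Keep the pS129 requirement if the estimates agree or phosphorylated pathology is the endpoint. If the negatives raise the estimate, bind the dye and are not engulfed, start by trying GFP morphology as the definition, with pS129 recorded as a separate property.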